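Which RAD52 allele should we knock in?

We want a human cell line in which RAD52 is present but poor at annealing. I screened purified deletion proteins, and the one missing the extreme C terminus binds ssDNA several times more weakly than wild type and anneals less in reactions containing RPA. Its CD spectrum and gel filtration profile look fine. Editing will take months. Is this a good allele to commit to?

Your deletion removes the extreme C terminus, which can influence how much RAD52 ends up in closed rather than open rings. Closed rings can have around a tenth of the ssDNA affinity and get no boost from RPA. Your mutant's open rings might anneal normally, and neither CD nor gel filtration would warn you. Since closed rings may be an overexpression artifact, the defect could be absent in edited cells.

Reports of the mixture are inconsistent, so test your own stocks first. Run each on Resource S in 25 mM HEPES pH 7.0 with reductant, from 0.2 to 0.6 M NaCl. If two peaks appear, hold the salt at the first for five column volumes before continuing. Verify by EM class averages that this pool is open, and gel-filter it separately.

Compare open pools at equal ring concentrations in magnesium buffer, using 0.3 nM 70-mers with and without 0.3 nM RPA. Titrate from below one ring per strand, because excess inhibits. Pursue this allele only if the defect remains.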